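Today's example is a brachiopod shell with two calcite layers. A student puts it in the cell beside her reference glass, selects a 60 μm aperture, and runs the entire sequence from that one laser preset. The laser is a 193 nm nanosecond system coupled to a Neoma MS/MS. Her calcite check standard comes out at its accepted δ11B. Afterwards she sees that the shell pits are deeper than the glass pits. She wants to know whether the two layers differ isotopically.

One aperture served for the whole sequence, and that is what an experienced analyst picks out first. Her pits differ in depth, but the same width of beam made them all.

Why do we care about width? Imagine that she had switched to a much bigger aperture for the shell alone. On this equipment we would expect her carbonate δ11B to come out too high, even though older spectrometers taught us to expect it too low. She never switched, so that source of error is absent.

Now, some of you will want to do something about those deeper pits. Leave them be. Calcite and glass respond differently to a laser, and on this instrument equal diameters work well even when one material is removed about twice as fast. Narrowing the shell beam to balance the mass would only cost her precision.

So she carries on in the normal way. She normalises each shell measurement to the glass on either side, averages the replicates within each layer, and compares the difference with its uncertainty. Her check standard supports the calibration, and nothing needs repeating.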